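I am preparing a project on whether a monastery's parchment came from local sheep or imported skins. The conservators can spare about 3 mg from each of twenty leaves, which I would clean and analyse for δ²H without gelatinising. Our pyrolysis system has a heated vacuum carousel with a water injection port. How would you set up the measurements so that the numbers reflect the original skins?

Budget two 0.3–0.4 mg pieces per leaf, because you need to find out how much of its hydrogen exchanges during your run. Taking 17–25% from the literature can shift the answer by tens of per mil if the real share is much smaller. It is only about 6% in gelatinised collagen from excavated bone, equilibrated online under vacuum for two hours at 60°C. Not every lab obtains that value, and parchment may behave differently, so use those settings as a starting point.

Give one piece light water and the other a water about 1000‰ heavier, in separate batches. Pump off the vapour and keep air out until pyrolysis. Divide the difference between the pieces by α times the difference between the waters to obtain f, stating the fractionation factor α you adopt. The skin's value is (δreading − f × δex) / (1 − f), where δex = α(δwater + 1000) − 1000.

Test spare material from two leaves with a longer exposure and identical drying. Should f climb, try lengthening the exposure until it plateaus. Otherwise, keep two hours and apply each leaf's own fraction.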